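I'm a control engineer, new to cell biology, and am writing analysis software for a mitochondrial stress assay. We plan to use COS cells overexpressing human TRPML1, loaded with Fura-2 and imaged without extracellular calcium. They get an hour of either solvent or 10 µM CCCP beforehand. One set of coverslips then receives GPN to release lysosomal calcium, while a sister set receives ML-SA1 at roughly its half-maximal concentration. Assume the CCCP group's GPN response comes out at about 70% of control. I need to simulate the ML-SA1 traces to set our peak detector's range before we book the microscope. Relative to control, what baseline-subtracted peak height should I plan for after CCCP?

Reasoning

The simple prediction is about 70% of control. GPN gives a rough measure of releasable lysosomal calcium, ML-SA1 opens a channel draining that store, and a smaller store should give a smaller peak. That assumes, though, that CCCP leaves the channel's responsiveness unchanged.

Could the peak go up instead? CCCP stresses mitochondria and can raise reactive oxygen species, and TRPML1 is activated by oxidants. At a half-maximal dose of ML-SA1 there is room for sensitisation to increase channel opening. GPN doesn't act by opening TRPML1, so its response would miss that gain. The smaller store might even reflect an hour of increased leak through the channel.

In control terms, the peak depends on store content multiplied by channel opening, working against calcium clearance. With 70% of the store, opening needs to rise only about 1.4-fold to break even. Doubling it would give roughly 1.4 times control, and more is possible if oxidation also raises the maximal response.

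What pulls the other way? CCCP can dissipate lysosomal acidity and deplete ATP, but the GPN result suggests that much of the store survives. A raised baseline could compress the Fura-2 response, although lost mitochondrial calcium uptake would tend to enlarge cytosolic peaks. Calcium entry from outside is excluded by the bath. With overexpressed channel and a submaximal agonist, I think sensitisation probably outweighs depletion.

I'd therefore simulate a CCCP peak above control, using about 1.5 times as the nominal baseline-subtracted height, and let the detector cover roughly 0.5 to 3 times control without clipping. I'm moderately confident of the direction, while the size is only a planning estimate.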